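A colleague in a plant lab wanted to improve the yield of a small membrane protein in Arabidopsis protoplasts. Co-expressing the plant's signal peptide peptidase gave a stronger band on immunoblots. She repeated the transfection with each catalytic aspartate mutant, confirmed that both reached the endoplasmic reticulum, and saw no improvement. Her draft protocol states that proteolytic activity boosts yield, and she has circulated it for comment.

The yield improvement is useful, but the explanation goes beyond the evidence. An intramembrane protease can use its catalytic aspartates to bind an intact partner and spare it from degradation. Her controls could have destroyed that interaction along with the activity, and correct targeting would not reveal this.

She needs an inactive enzyme that still carries both aspartates. She should try several PAL-motif substitutions and choose one with normal abundance and location that leaves a known substrate uncut. After repeating the transfections, she should express its normalized yield as (mutant − vector)/(wild type − vector), with a confidence interval. She should also pull down the target from each sample and compare bound protease per unit of target recovered.

A value near one would show that the benefit needs no proteolysis. Weak binding confined to the aspartate mutants would then point to physical protection. Her explanation gains support if every inactive variant binds without improving yield. PAL variants cannot be assumed to preserve binding in plants, so if all lose both properties, the protocol should leave the mechanism open.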